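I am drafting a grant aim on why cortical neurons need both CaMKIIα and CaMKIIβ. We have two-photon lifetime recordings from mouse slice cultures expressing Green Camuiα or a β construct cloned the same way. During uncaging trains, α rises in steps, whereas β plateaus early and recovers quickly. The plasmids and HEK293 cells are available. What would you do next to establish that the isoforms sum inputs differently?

I would first find out whether your β construct is a holoenzyme. Tagging both ends leaves α assembled but appears to put a large fraction of β into smaller species. Summation depends on subunits phosphorylating their neighbours, so this could explain both the plateau and the recovery. More recordings or normalized traces would carry the same ambiguity.

Put your main effort into fluorescence-detection size-exclusion chromatography. Transfect four separate HEK293 cultures with the two sensors and singly tagged α and β. After two days, sonicate in buffered saline and ultracentrifuge. Inject each supernatant onto Superose 6 and follow GFP at 475 nm excitation and 507 nm emission. Intact complexes emerge close to their reference, and smaller species trail behind. Integrate the peaks, and run a denaturing gel so that you do not mistake fragments for unassembled subunits.

Next, measure diffusion in those lysates and a monomeric control by fluorescence correlation spectroscopy. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is diffusion time and w and z are the bead-calibrated lateral and axial focal radii. On your two-photon rig, D = w²/(8T). Rough guides are 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers. Rely on your controls, and remember that mixtures can fit a single value. Coexpress increasing shares of untagged kinase and look for slowing as evidence of coassembly.

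Then test function in slices. Blocking calmodulin binding should eliminate responses, while T286A in α and T287A in β should hasten recovery. If β already resembles its mutant, it may lack sustained activity.

Should assembly prove poor, try new linkers, other tag sites or extra untagged subunits, and size and image again. Convergence with α would implicate the construct. Calibrate amplitudes regardless, since a second acceptor alone can double a signal.

The neuronal consequence is inferred from lysate, and endogenous subunits may partly rescue it. Your hypothesis could be right, but present assembly as an alternative in the grant.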